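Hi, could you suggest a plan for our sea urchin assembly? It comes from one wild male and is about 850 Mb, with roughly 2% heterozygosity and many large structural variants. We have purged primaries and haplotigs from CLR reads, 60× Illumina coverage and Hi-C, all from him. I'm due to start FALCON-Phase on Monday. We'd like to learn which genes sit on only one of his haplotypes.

Make sure whole haplotigs reach the phasing step. The default clips off their unaligned ends, potentially removing tens of megabases, including the genes you want.

1. Mince once and total the lost sequence, counting unplaced haplotigs separately.
2. Unless it's minor, patch placement so haplotig coordinates run from 0 to full length, still anchored by the alignment. Remince and phase.
3. Compare Merqury spectra before and after, pooling both phases. Missing half-depth k-mers should stay nearly constant.
4. Align unzip-style haplotigs against phased primaries, because pseudohaplotypes can feign homozygosity. Verify absences with depth and spanning reads.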